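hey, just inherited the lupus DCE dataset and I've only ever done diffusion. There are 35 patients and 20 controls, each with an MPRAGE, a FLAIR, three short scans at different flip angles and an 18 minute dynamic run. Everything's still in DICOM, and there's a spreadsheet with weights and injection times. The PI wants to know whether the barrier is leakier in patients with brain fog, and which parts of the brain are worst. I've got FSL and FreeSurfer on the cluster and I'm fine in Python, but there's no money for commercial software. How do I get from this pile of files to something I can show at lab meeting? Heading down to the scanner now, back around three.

Aim for regional leakage rates (Ki) and plasma volumes (vp) from a Patlak fit, which is simple linear regression in Python. Get one control working first, then batch the rest.

- Convert with dcm2niix, checking flip angles, TR and frame timing.
- Run recon-all on the MPRAGE and MCFLIRT on the dynamics, then register the flip angle scans and labels to the dynamics. Erode the masks and separate out FLAIR lesions.
- Fit baseline T1 from the three flip angles (white matter should be roughly 800 to 1100 ms at 3 T), then convert signal to concentration. OSIPI has free Python code for both.
- Take the input function from the superior sagittal sinus, dividing by one minus haematocrit (assume 0.42 if missing).
- Fit region-averaged curves, omitting the first minute or two after injection from the regression but keeping them in the integral. Expect Ki around 0.0001 to 0.001 per minute, with some negatives from noise.

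Ki combines permeability and vessel surface, so grey matter can rank highest without being leakier. Report group and regional differences with and without vp as a covariate. Adjustment can hide real leakage, since wider vessels hold more plasma per unit surface. Whether vp rises or falls in lesions is unsettled, so check yours.

Ask the PI now for brain fog labels, contrast agent, dose and haematocrits, since anaemia is common in lupus.

For lab meeting, show example curves and dot plots of Ki and vp for controls and patients with and without fog, covering cortex, white matter, hippocampus, thalamus and basal ganglia. Rank regions by age-adjusted effect size and correct for multiple comparisons. Start recon-all first, as it takes hours per person.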